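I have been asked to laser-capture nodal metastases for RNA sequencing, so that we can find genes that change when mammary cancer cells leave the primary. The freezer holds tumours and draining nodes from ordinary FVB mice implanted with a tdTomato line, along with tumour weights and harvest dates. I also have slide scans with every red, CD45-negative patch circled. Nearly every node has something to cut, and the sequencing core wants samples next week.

The gene list depends on what is inside those circles. These mice can make antibodies to tdTomato, and follicular dendritic cells can hold the drained protein without any cancer cell arriving. Being stromal, they are CD45-negative too. If I capture them, I will report follicle genes as a metastatic programme.

I need new guide sections before I cut.

1. I will stain for CD21/35, IgD and DAPI, and erase circles where the red merely follows a CD21/35-bright web within a follicle.
2. On neighbouring sections, CD169 and LYVE-1 will show me the sinuses and any macrophages carrying red specks, which I will also reject.
3. I will keep whole, nucleated cells with red throughout the cytoplasm and none of those markers. Anything bordering a follicle gets a confocal stack.
4. I will use the recorded weights to compare animals with similarly sized primaries.

This behaviour is documented in just one mammary model, so the overlay will tell me how much it affects ours. I should warn the core that we may have fewer samples than planned.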